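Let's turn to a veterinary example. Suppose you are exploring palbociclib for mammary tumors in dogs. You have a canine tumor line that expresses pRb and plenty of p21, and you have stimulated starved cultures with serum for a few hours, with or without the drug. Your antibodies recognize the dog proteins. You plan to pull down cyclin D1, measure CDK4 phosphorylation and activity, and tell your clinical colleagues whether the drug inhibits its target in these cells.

Measure phospho-pRb over total pRb in whole lysates first, and let that decide. Then precipitate cyclin D1 and p21 separately, comparing recovery, activity per CDK4 and phosphorylated fraction. Why both? At an effective dose, cyclin D1 precipitates can keep their activating phosphorylation and activity while p21 precipitates lose them. The drug washes off and seems to leave active complexes p21-free, even if most began p21-bound. This comes from one human line, so check your dog cells by depleting p21 and asking whether cyclin D1 still recovers active kinase.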